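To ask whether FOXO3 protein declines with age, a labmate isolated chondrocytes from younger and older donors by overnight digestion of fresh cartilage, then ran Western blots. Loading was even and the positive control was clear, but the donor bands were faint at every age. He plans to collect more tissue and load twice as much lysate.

Fix the next cartilage samples in 0.1% paraformaldehyde for 2 hours at 4°C, wash them, and only then digest. FOXO3 falls while living chondrocytes are being isolated, and heavier loading cannot recover the original age difference. Hurrying or blocking translation still lets degradation proceed. A blot requires no living cells, and lightly fixed tissue still gives up its chondrocytes, with some 7,000 proteins quantifiable by LC-MS/MS. Antibody recognition after fixation is less certain, so first test his antibody on fixed and unfixed portions of the positive control cells.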